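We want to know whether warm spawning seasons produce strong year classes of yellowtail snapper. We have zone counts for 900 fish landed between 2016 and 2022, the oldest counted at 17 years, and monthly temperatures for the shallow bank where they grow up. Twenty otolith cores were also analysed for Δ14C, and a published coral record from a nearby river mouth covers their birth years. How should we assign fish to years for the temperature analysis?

The usual approach is to accept the counts if the cores follow the coral, then subtract age from capture year. However, an offset in the coral can hide a counting error, pairing every year class with the wrong summer.

Consider how a core gets its value. Since about 1980, Δ14C in local fish has fallen roughly along a line, F(t) = a − kt, where k is positive. A parallel coral record reads F(t) + d. A core formed at time T matches that coral when a − kt + d = a − kT, so t = T + d/k.

With d = 5‰ and k = 2.3‰ per year, births are placed about two years late and ages are two years too low. The coral's scatter never enters this equation, so a tight fit offers no protection. Nor does the river give the sign of d, because corals near freshwater can still read above fish. You have to measure it.

1. Assemble 25 to 30 known-age samples from several regional sites across three decades. Use whole age-0 otoliths and edges of archived adult otoliths with capture dates, milled about 0.2 mm deep along the ridges beside the sulcus.
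2. Regress their Δ14C on the midpoint of formation, with 95% prediction intervals. This estimates F. Compare the coral's slope and level over shared years.
3. Confirm that the cores were isolated by milling and cleaning a surrounding channel. Date each as capture year − zone count + spawning time as a year fraction + half the period sampled in years.
4. Sum the squared core residuals from F, then repeat with ages shifted by ±1, ±2 and ±3 years.

If zero gives the minimum, assign year classes from the counts. Otherwise, revisit the readings first. If adjacent shifts nearly tie, run the temperature analysis under both, since one year could change its conclusion.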